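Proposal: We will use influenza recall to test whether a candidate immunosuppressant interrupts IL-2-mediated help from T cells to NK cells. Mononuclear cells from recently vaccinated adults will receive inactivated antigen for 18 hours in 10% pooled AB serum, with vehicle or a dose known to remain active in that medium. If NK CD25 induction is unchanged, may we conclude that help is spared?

Review: Loss of drug to serum binding is the obvious objection, but your dose is active in this medium. My concern is that the marker can be reached by a second route, which the culture itself supplies. Wherever that is so, closing the route of interest may leave the signal standing.

Here the pool's anti-influenza IgG supports CD25, as it does CD107a. CD25 induction depends on IgG and type I interferon, with no detectable need for IL-2. A compound that abolished help could thus be scored as sparing it.

Please make IFN-γ primary, since it depends on IL-2 and survives IgG removal. Split one serum lot, deplete half on protein G, and test drug and vehicle in both at 10%. Stratify by cytomegalovirus status, as seropositive donors give less signal to inhibit. Any claim about the donors' own antibodies needs a separate CD107a assay, with paired pre- and post-vaccination plasma on the same cells, analysed by vaccine type.

Experience elsewhere is mixed, so before testing the compound, confirm that depletion reduces CD25 while preserving IFN-γ, and that anti-IL-2 reduces IFN-γ relative to its isotype control.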